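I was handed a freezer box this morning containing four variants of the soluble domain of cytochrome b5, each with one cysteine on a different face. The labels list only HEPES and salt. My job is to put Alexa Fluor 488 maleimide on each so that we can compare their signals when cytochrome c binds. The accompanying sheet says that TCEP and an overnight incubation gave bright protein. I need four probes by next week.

Bright protein can arise in two ways. Maleimide reacts quickly with free cysteine, and slowly with lysines and the amino terminus. If storage has locked my cysteines into disulfide dimers, an overnight reaction could still yield a probe that responds to cytochrome c.

I cannot assume TCEP opens those dimers, since some need about 10 mM DTT. That knowledge comes from full-length b5, so my fragments need their own test. I will run each on a nonreducing gel, untreated, after TCEP, and after 30 minutes in 10 mM DTT at room temperature, adjusting until I see essentially only monomer.

Then I will reduce the batches, desalt away the DTT and immediately add fivefold dye for two hours at room temperature, pH 7.4. If labeling is weak, I will revisit reduction and desalting without extending the incubation.

After removing free dye, I want about one dye per protein, corrected for heme, and a nearly blank cysteine-free control. I will also book tryptic mapping by tandem mass spectrometry, searching amines as well as cysteine, to establish each site.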